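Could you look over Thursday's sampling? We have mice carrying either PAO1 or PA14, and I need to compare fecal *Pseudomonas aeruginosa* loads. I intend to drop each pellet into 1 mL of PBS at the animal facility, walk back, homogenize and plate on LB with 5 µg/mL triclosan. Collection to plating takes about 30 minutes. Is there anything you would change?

Change the plates to Vogel–Bonner minimal agar without triclosan. That half hour in PBS can leave cells alive but unable to form colonies on LB-triclosan. The loss depends on strain and apparently on density, so equal loads could look very different.

If you must keep your plates, collect, homogenize and dilute in cool LB broth, work quickly, and validate this for feces.

Fecal evidence is limited, so rehearse Thursday's handling with three cultures per strain. Selective counts should match plain LB counts, and uninoculated pellets should give no interfering growth.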